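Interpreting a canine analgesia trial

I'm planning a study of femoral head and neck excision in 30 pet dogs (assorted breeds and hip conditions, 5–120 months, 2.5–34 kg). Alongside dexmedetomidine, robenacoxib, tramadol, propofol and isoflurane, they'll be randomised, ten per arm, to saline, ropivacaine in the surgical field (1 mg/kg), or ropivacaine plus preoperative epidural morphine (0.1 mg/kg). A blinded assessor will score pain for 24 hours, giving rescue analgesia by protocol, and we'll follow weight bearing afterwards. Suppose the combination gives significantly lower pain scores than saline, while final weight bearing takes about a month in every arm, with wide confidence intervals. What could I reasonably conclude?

With ten varied dogs per arm, some baseline imbalance is likely. However, your significance test already allows for chance allocation, and it would take a marked skew in something strongly prognostic, such as preoperative pain, to explain the result. The variety mainly costs you precision.

The treatments could also alter behaviour without relieving pain. Dexmedetomidine, tramadol, propofol and isoflurane sedate, and robenacoxib reduces inflammation, but every arm receives them. A little saline should do almost nothing. Ropivacaine could briefly weaken the limb, while morphine can cause drowsiness or urinary retention. At this dose, drowsiness is unlikely to explain a sustained difference, and retention would tend to raise scores. Rescue analgesia should narrow the gap. The epidural clip could reveal allocation, but matching the clipping or covering the site handles that.

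You could reasonably conclude that ropivacaine plus epidural morphine improves pain control over the first 24 hours when added to this background regimen. Report rescue requirements alongside the scores. Morphine's own contribution depends on the comparison with ropivacaine alone. For weight bearing, you detected no difference, but the wide intervals leave room for meaningful benefit or delay.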